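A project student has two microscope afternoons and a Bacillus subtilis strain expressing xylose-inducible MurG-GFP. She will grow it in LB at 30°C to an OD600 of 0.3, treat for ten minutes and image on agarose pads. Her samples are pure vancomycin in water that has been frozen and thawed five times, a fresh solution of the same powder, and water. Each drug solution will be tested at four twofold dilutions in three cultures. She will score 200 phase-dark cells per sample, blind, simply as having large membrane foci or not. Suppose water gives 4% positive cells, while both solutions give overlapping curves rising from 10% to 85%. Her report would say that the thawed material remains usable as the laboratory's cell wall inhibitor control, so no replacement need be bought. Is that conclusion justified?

The conclusion depends on whether this assay could have revealed a loss of potency. The main danger in comparing two antibiotic solutions is saturation, since a half-degraded stock can look perfect when both are used in excess. Here, however, the response climbs from 10% to 85% over an eightfold concentration range. Losing half the activity would shift the curve by a whole dilution step, which should be evident with three cultures and 200 cells per sample. A small loss could escape notice, but would hardly matter for a positive control.

The foci might also have another cause. Agarose pads under a coverslip can restrict oxygen, and de-energized B. subtilis can redistribute membrane proteins. Xylose induction can overproduce the fusion, and GFP can encourage clustering. Yet the water samples share the inducer, tag, medium and mounting, and give only 4% positive cells. These factors might influence the sensitivity of the reporter, but they do not explain a dose-dependent rise or favour one solution. The solvent is only water, so there is no additive whose own membrane activity could stand in for lost drug.

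Large MurG foci are not unique to cell wall inhibition, which would be a difficulty if an unknown compound were being classified. This is pure vancomycin, whose mechanism is established, compared with itself. Breakdown products would have to mimic the missing activity across the whole series, and nothing suggests such a coincidence. Restricting the count to phase-dark cells could bias the percentages if many cells lysed, but exposure is brief, the rule is the same for both solutions, and scoring is blind.

Finally, both solutions come from one powder, so the comparison does not certify its absolute potency. The report makes no such claim, and the strong response shows that the material does the job required. Vancomycin's generally good stability in frozen aqueous solution also makes the result unsurprising.

The conclusion is justified with high confidence. On those results, she can report that the stock thawed five times remains usable as the laboratory's control in this assay and that no replacement is needed.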